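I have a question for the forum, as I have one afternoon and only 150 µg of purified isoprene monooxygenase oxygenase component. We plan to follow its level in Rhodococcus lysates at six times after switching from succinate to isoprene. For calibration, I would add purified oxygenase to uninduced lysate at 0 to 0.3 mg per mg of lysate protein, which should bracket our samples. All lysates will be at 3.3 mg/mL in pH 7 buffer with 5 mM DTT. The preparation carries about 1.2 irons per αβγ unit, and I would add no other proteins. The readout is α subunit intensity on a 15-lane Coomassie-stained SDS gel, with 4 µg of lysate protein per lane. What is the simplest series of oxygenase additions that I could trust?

We should first check that the range suits Coomassie. The top standard puts 0.3 × 4 = 1.2 µg of oxygenase in a lane. Taking α as roughly half the mass, that is 0.6 µg, while a 0.05 mg/mg standard gives 0.05 × 4 × 0.5 = 0.1 µg. Both should be measurable with colloidal stain, although neighbouring lysate bands will probably set the lower limit. Our zero standard measures that background.

Could adding up to 30% more protein, with nothing to balance it, distort the curve? The total load only rises from 4 to 4 + 1.2 = 5.2 µg, which is comfortable for these lanes, and SDS and stain are in excess. A balancing protein would just add bands.

The low iron content, 1.2 rather than two per unit, would matter for activity, but we are staining denatured polypeptide, so α counts whether or not it held iron. Iron with DTT and air could in principle damage protein, but it is protein-bound, and we have no incubation before denaturation. Dilution by the stock also drops out when we bring every tube to the same volume.

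Nor is supply limiting. A 10 µL portion of lysate contains 33 µg of protein, so ratios of 0.05, 0.1, 0.2 and 0.3 need 1.65 + 3.3 + 6.6 + 9.9 ≈ 21 µg of our 150 µg.

So we can use the plain series of 0, 0.05, 0.1, 0.2 and 0.3 mg/mg, adding those amounts directly to 10 µL portions of uninduced lysate. We bring each to 82.5 µL in sample buffer, heat, and load 10 µL, giving 33 × 10/82.5 = 4 µg. Five standards, six samples and a marker fit on one gel. We can be fairly confident of a near-linear curve with a small background intercept, and the plan needs nothing more.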